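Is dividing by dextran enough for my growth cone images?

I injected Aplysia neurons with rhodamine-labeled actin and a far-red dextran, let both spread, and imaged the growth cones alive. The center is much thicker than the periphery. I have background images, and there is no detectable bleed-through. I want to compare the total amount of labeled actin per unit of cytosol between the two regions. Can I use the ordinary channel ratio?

Best answer: Images like these arise because each pixel collects light from fluorescent molecules throughout the depth of a thin cell. Brightness therefore reflects both concentration and thickness. Dextran reports the accessible volume along that same path, so division removes the thickness contribution.

Extra work is needed when fluorescent DNase I stands in for actin monomer. That stain also attaches to filament pointed ends and mitochondria, so one measures its regional residual in sister cells extracted before fixation. Your dye is attached to the actin itself, and you want the total. There is no separate probe to bind unintended sites, and labeled actin in filaments properly counts toward your answer.

Go ahead with the ordinary ratio. Subtract background from each channel, discard saturated pixels and those with negligible dextran, and calculate R = rhodamine/dextran in each region. Then take R(periphery)/R(center) for each cone, which cancels differences in the amounts injected. Summarize across cells and independent cultures, and describe the result as relative enrichment of total labeled actin.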